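A chemotaxis assay is meant to measure how strongly worms seek an odour. I read that touch-insensitive mutants huddle after washing while normal worms crawl away. They get less time and a staler gradient, which probably understates their attraction unless everyone disperses before the odour is added.

My other reading concerns urinary tract lining infected with BK virus. Its APOBEC3 defence enzymes become widely detectable only at about three weeks, possibly owing to late interferon signalling. Fixing it on the schedule used for dividing cells suggests no response. Both methods can mistake lateness for inability.

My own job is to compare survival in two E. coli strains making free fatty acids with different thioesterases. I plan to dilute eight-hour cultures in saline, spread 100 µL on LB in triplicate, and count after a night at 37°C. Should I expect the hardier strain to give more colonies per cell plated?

My timetable is also borrowed from fast performers, so it will miss slow ones. Cells still recovering, probably from product injury, correspond to the huddled worms, and my morning count to the premature fixation. The slower strain will read too low, and could come second even if it survives better.

I therefore can't predict the overnight winner. These producers can add colonies for roughly five days, with different delays, and the slower is sometimes far more viable. Having no fading gradient, I can simply watch longer. After the first count I'll keep several dilutions moist at room temperature and mark additions daily, allowing five days or more. I'll compare survival only when each strain's count has stood still for two days.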